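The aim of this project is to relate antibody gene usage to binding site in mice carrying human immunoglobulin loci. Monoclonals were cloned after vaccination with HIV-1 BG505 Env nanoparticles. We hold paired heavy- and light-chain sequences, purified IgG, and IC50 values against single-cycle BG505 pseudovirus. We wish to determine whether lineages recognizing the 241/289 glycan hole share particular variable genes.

Epitope labels will be fixed before genes are compared. Labeling by the 289 knock-in (P291S) could pool unrelated lineages, because antibodies to adjacent C3/V4 are blocked too. Support for this concern is sparse, so we will record how often it arises here.

Each antibody will be titrated on S241N, P291S and T465N separately, on mutants lacking glycan 339, 363 or 392, and on mutants at 357–360 and 396. Hole-specific and broadly neutralizing antibodies will serve as controls. Impairment means that 100 × parent IC50 / mutant IC50 is under 50%, with a lower boundary if replicate variation nears twofold.

S241N impairment that largely spares C3/V4 mutants will identify hole candidates. Impairment at 357–360 or 396 will identify C3-region antibodies. These will be subclassified as guinea pig-type C3/V4 when they require glycans 339/392 and tolerate S241N, or tentatively as C3/465 when T465N, an unproven discriminator, is the only impairing knock-in. Antibodies affected only by P291S will remain unresolved.

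Negative-stain Fab–trimer maps will be compared with references before labels are finalized, since S241N can block fusion-peptide antibodies and some mouse C3/V4/V5 antibodies barely need glycans 339/392.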